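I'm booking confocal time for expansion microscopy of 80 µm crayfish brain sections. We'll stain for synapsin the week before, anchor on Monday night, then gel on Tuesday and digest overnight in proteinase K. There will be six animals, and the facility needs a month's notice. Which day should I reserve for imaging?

Your timetable assumes that labelling must finish before the destructive step. That often undersells what survives, because a detector may need just a scrap of its target. Spiders stored for years in strong ethanol still yield sequenceable RNA, probably because drying protects the fragments.

Your gel may similarly hold protein pieces that antibodies recognise, so a Wednesday booking could commit you to needlessly faint images.

In honeybee sections, staining again after digestion can help substantially. Crayfish needs checking, but reserve the following Monday or later. Wash out the protease with PBS, repeat the primary and then the secondary for two days each at 4 °C, with washes, and expand last. Pilot this beside once-stained and no-primary gels from one brain, and keep the extra round if specific signal rises.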